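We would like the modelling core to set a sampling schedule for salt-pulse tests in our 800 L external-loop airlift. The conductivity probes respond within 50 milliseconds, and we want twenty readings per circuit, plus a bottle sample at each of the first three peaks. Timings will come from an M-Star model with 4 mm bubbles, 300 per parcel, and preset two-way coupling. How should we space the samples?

Probe lag often limits such tests, but yours is negligible beside a circuit lasting seconds. What concerns us is that your timetable comes from a model in which the source of motion has been aggregated. If aggregation discounts the force, everything carried by the flow arrives late.

M-Star's preset has given a parcel the force of one bubble times the square root of its count, about seventeen for your 300. Expect around a third of the individually tracked velocity, with kLa still looking plausible. You could get only seven readings per circuit, and draw your first bottle as the third peak passes.

We will hold the schedule until we have checked the third-law coupling exponent and rerun with it at 1. That setting can be unstable in industrial reactors, but restores individual-bubble velocities at pilot size. We will also reduce the parcels to 50 and verify velocity and holdup against individual tracking. Divide the corrected circuit time by twenty for your logging interval, and confirm the predicted peaks with one preliminary pulse before filling any bottles.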